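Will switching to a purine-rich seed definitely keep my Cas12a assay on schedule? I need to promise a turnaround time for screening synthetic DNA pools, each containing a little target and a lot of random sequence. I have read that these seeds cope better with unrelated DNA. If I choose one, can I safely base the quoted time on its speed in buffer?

No, a good seed does not guarantee that speed. Random DNA slows AsCas12a guides unequally, enough to reorder them. Those with purine-rich seeds, the first eight spacer bases, are generally slowed least, but expect about 1.5-fold even from the best, and some are slowed threefold.

Shortlist several purine-rich, low-GC seeds. Run them in triplicate with target in your pool DNA at working concentration, using your normal assembly. Subtract no-target controls and compare times to half-maximal signal. Choose the fastest guide in the pool, and quote your turnaround from those curves.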